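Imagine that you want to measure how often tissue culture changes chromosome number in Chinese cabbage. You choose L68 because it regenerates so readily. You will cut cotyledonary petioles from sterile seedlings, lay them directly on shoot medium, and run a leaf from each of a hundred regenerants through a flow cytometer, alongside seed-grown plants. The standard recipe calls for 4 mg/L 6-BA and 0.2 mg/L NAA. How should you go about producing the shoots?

Set the NAA at 0.2 mg/L, exactly as the standard recipe says. That is the choice with the most riding on it, and you can make it confidently once you have traced what happens to the explants. They are cut, plated and left to grow. At no point are they inoculated.

Why do I stress that? Some of you will know a different recipe for this accession. When L68 is dipped in Agrobacterium and co-cultivated, somewhere between a third and two thirds of its shoots are lost. The bacteria are probably responsible for part of that, although the handling, darkness and change of medium may contribute. With GV3101 and no selection, we claw some shoots back by germinating the donors on 50 µM tenoxicam, which gives about 40% more, whereas dosing at the later stages gives none. We also raise NAA to 0.5 mg/L, which is worth about a quarter more shoots in inoculated tissue.

It is tempting to think of that as the improved recipe and use it for everything. But put uninoculated L68 on 0.5 mg/L NAA and you will get little more than half your usual shoots. As for tenoxicam, whichever way it acts, you have no inoculation loss to make up, and your aim is to describe ordinary regenerants.

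So here is the procedure. Surface-sterilise the seed and germinate it on your normal medium for 4–5 days. Cut the cotyledons with their petioles, taking care to exclude the seedling's own shoot tip. Set them on induction medium containing 4 mg/L 6-BA and 0.2 mg/L NAA, and number every explant. After 25–30 days, harvest the shoots. Take one per explant for cytometry, since neighbouring shoots may share an origin, and compare their DNA content with that of the seed-grown plants.

Cut comfortably more than a hundred explants, and pour the standard medium.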